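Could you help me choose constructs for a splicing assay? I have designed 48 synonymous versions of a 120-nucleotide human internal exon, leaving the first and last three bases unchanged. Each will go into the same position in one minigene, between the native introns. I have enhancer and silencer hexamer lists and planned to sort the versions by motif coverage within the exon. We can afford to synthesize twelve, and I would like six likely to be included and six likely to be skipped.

Your plan is sound. Coverage within the exon misleads when candidates come from different genomic neighborhoods, because a favorable value may merely reflect the region. That calls for comparing each candidate with its own introns. Your versions all sit between the same introns, so that comparison would use one shared baseline and could not improve the order for either list.

1. Leave out the three fixed bases at each end, which gives 114 positions.
2. Mark every position lying in an enhancer match, counting overlaps once, and divide the total by 114.
3. Do the same with the silencer list.
4. Order six versions with high enhancer and low silencer coverage, and six with the reverse. Check first that none has acquired a strong internal splice site.
5. Transfect them alongside the unmodified minigene, and measure inclusion by RT-PCR in replicate.

Motif coverage is only a rough predictor, so choose from the extremes and give little weight to small differences between neighbors in the ranking.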